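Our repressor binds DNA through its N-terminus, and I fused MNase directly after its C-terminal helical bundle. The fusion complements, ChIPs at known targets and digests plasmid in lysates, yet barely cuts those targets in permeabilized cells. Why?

My best bet is that the MNase can't reach the DNA. Your controls show that the repressor binds and the nuclease works, but a direct fusion to a rigid bundle, at the far end from the DNA-binding domain, could hold it pointing away from the site. Plasmid in a lysate can simply diffuse to it.

I'd add a flexible, hydrophilic linker of about 33 residues, such as a short spacer plus 3×FLAG, all between the bundle and MNase. That is a working default in yeast, and your protein may need a different length. Try a shorter one only in parallel, since it may still fail to reach. If neither helps, move MNase to the N-terminus with a linker, and recheck complementation and ChIP because it will sit beside the binding domain.

The next possibility is that conditions in the cells are wrong, since the lysate assay bypasses permeabilization. Run a known good fusion alongside yours, such as Reb1 or Abf1 in yeast, with about 2 mM calcium and samples from 30 seconds to 20 minutes. If that also fails, make fresh digitonin and check for excess EGTA. This is the quickest test, so do it while you clone.

Finally, repressed targets may be shielded by nucleosomes or corepressors. Look a few hundred bases to either side, because cuts may land in the nearest exposed DNA, and qPCR across the motif would miss them. If free MNase also cuts these regions poorly, try longer digestions with matched controls. Should no construct cut, ChIP-exo is a good fallback, as your protein already ChIPs.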